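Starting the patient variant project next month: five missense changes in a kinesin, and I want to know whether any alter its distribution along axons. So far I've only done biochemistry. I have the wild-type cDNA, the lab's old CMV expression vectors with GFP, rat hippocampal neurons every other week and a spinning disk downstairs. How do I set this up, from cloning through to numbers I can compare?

I'd express tagged variants at low levels and compare their axon tip-to-shaft intensity ratios with wild type.

Make the five changes by site-directed mutagenesis and sequence the whole plasmids. Tag the full-length protein at the C-terminus, away from an N-terminal motor, with monomeric GFP (old EGFP needs A206K). CMV will do for a pilot, but overexpression can mask differences, so move to a synapsin promoter if cells are bright or show aggregates.

Transfect at 5 to 7 days in vitro with Lipofectamine 2000, using about 0.5 µg total DNA per 24-well coverslip, including an mCherry fill. Fix 18 to 24 hours later in 4% paraformaldehyde with 4% sucrose, and stain for ankyrin-G to identify axons. Pilot wild type first to find the lowest usable dose.

Choose neurons by mCherry, blind to variant, and collect tiled 40x stacks at fixed, nonsaturating settings. In Fiji, trace axons on sum projections, subtract background and divide GFP by mCherry to correct for volume. Compare the last 10 µm with the mid-shaft, and record axon-to-soma ratio and soma brightness too.

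Aim for 15 to 20 neurons per construct in each of three or four preparations, always including wild type, and use preparations as replicates. If autoinhibition leaves everything diffuse, a truncated, active dimer tests motor-domain variants better, while live kymographs reveal speed changes.

If a variant piles up at tips, check that the difference survives retagging it and wild type with HA or an unrelated monomeric tag, keeping promoter, linker and position constant. A weakly self-associating tag may trap only the variant that gets concentrated there, so identically tagged wild type doesn't control for this.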